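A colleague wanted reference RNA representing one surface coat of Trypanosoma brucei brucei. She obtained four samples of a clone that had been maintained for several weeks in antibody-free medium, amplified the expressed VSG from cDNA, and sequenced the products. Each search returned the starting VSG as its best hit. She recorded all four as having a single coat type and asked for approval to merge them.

Approval should wait, because trypanosomes change coats spontaneously and withholding antibodies does not keep a clone uniform. The starting VSG can remain the best hit while others accumulate. She should compare each trace with the starting clone's, looking for overlapping peaks, and deep sequence the amplicons if small minorities matter. Only samples meeting a stated purity limit should be merged. Replacements should come from a fresh clone grown as briefly as possible. Switching rates differ greatly between lines, so she should set that interval by typing samples over time.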